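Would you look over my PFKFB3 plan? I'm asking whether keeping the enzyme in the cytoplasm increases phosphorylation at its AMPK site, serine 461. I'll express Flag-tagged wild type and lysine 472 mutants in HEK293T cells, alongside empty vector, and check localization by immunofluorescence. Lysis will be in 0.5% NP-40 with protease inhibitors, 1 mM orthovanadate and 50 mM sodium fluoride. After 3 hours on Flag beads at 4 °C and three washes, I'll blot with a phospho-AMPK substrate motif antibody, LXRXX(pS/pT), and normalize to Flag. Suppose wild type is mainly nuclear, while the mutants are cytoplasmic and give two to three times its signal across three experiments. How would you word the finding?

The sequence leading into serine 461, LMRRNS, fits your antibody's motif, and lysine 472 lies eleven residues away, so the mutations are unlikely to alter the epitope. Could the antibody also bind unphosphorylated protein or another site? After Flag normalization, constant background would shrink the difference. If it made up half the wild-type signal, your two- to threefold rise would really be three- to fivefold. A different site contributing a tenth of the signal would have to rise roughly ten- to twentyfold to explain the result, so serine 461 is much the likelier source.

I also considered phosphate loss during three hours on beads. Cold slows phosphatases by roughly tenfold, and 50 mM fluoride is ample and will not be used up. With identical handling, selective loss of half to two thirds of the wild-type phosphate is unlikely.

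I would write: "Lysine 472 mutants accumulated in the cytoplasm and showed two- to threefold higher AMPK substrate motif phosphorylation than wild-type PFKFB3, consistent with cytoplasmic retention promoting phosphorylation at serine 461." Your plan supports that as it stands. Adding S461A to one mutant would let you assign the residue outright, while naming AMPK as the responsible kinase would require inhibiting or depleting it.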